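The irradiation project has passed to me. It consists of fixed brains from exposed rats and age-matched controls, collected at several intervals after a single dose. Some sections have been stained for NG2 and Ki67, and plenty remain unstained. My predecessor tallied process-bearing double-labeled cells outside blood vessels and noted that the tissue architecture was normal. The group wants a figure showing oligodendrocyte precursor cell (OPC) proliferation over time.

Microglia can show NG2 labeling and retain their processes as they divide, even where the architecture is normal. That means I cannot read the inherited tallies as OPCs. Nor can I expect the error to cancel against controls. In young adult rats, microglial division is up around eightfold a week after 10 Gy and largely settles by ten weeks, so it could distort my curve's shape. Total microglial density would be no guide, since it can fall meanwhile.

I need Iba1 alongside NG2 and Ki67 for every group and interval. I'll step through confocal stacks at roughly 0.5 µm, checking which markers actually enclose each dividing nucleus. Anything Iba1+ goes in the microglia/macrophage column, whatever its NG2 signal. Only nonvascular NG2+/Iba1− cells go under presumptive OPCs, and a separate NG2/Iba1/PDGFRα stain should show that almost all are PDGFRα+.

I'll plot both populations per cubic millimeter by region, age and interval. If restaining fails, my legend must say that these are proliferating NG2+ cells, possibly including microglia.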